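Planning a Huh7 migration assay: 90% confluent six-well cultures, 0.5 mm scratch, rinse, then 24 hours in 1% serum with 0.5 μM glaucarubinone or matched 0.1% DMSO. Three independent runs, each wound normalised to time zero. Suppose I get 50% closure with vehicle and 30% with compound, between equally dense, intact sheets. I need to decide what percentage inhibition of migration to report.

A scratch closes as cells at its edges crawl into the gap, with a contribution from division that 1% serum and a 24-hour window help to limit. Normalising each wound to time zero allows for small differences in starting width, and matched DMSO accounts for the solvent.

Glaucarubinone can be cytotoxic, so could slower closure simply reflect dying cells? For killing to remove two fifths of the closure, it should be substantial enough to leave a thinner sheet, with gaps or rounded, detaching cells. Here the treated and vehicle sheets are equally dense and intact, so cell loss is not a credible explanation for a difference this large. Equal density also argues against much difference in division.

Inhibition is expressed relative to vehicle closure: (50 − 30)/50 × 100 = 40%. The absolute difference is 20 percentage points. Calculate the inhibition for each run against its own vehicle, then give the mean and standard deviation of the three runs. On these figures, report 40% inhibition of migration, measured as wound closure at 24 hours with 0.5 μM glaucarubinone.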